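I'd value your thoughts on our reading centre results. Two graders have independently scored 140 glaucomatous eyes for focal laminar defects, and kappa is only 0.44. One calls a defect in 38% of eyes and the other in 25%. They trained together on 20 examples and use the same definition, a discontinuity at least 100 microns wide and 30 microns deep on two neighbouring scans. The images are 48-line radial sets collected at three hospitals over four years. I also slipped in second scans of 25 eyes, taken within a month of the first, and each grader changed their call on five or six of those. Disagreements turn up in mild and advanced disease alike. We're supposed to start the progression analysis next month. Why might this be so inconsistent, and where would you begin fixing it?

My best bet is that many defects are borderline or poorly seen, so small differences between scans tip the call. Your figures imply disagreement on about 25% of eyes, while each grader changes on 20 to 24% of rescans. That is a small sample, but it suggests retraining alone won't be enough.

I'd consider three causes, in this order:

- Visibility and sampling vary between scans. Vessel and rim shadows mimic gaps, and your lines are about 50 microns apart at the laminar periphery, so slight decentration can break the two-scan rule. Check candidates against the fundus image, try shadow compensation and add an ungradable category.
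- The graders have different thresholds. Your numbers imply about 26 disagreements in one direction and eight in the other. Require caliper measurements from an agreed reference line at fixed contrast and scale, with explicit rules for peripheral insertions.
- Acquisition differs by hospital or year. Tabulate disagreement by site, device, averaging and enhanced depth mode, and check lateral scaling. If it clusters, set minimum image standards and stratify.

Begin this week by having both graders reread the identical first scans of those 25 eyes, masked and shuffled among others. If they repeat their own calls, the scans are the main problem. If they flip just as often, it is the reading. Then review the roughly 34 disputed eyes together, label each as shadow, borderline size or interpretation, and turn them into an atlas.

Score marginal gaps separately from central holes. On conventional OCT, scleral birefringence can occasionally darken an intact insertion across neighbouring scans, with no vessel above. It is unlikely to explain your kappa, but unless polarisation-independent imaging confirms those gaps, report them as suspected and check that your conclusions survive reclassifying some.

Test the revised rules on 40 to 50 fresh eyes, aiming for kappa around 0.7, then regrade all 140 with a third reader adjudicating.

Don't count a change from absent to present as progression yet, because rescanning alone produces that. Grade registered visits side by side with dates hidden, require confirmation on the next scan, and mix in the repeat pairs to estimate false progression. If reliability is still poor next month, use baseline consensus defects as a predictor and measure progression by fields or nerve fibre layer thickness.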